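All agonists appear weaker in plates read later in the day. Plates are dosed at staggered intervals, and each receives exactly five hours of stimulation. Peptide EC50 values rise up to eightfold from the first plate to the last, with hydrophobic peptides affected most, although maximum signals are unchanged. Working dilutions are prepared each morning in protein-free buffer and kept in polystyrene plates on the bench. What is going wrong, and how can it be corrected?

The peptides are most likely adsorbing to the polystyrene as the dilutions sit on the bench. Without carrier protein, hydrophobic peptides are readily lost from dilute solutions, so later plates receive less than the nominal dose. The highest doses still saturate the receptor, which explains the unchanged maxima.

For the next run, I would make these changes together:

- Add 0.1% fatty acid-free, low-protease BSA to the buffer before adding peptide. For lipidated peptides that bind albumin, try 0.1% casein instead.
- Use low-binding polypropylene plates and tubes, with as few transfers as possible.
- Keep concentrated stocks in single-use aliquots, and prepare dilutions within about 30 minutes of dosing each plate.

Degradation or aggregation is the next possibility, particularly for oxidation-prone or poorly soluble peptides, and fresh dilutions should help there too. Less likely is a decline in cell sensitivity over the day, which would not readily explain the link with hydrophobicity.

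To distinguish these, test one badly affected peptide on a single afternoon plate. Compare morning dilutions stored as usual, morning dilutions in BSA and low-binding plastic, and fresh dilutions in each buffer. If only the usual morning series has lost substantial potency, adsorption is the likely cause and you have your fix. If both aged series are weak against their fresh counterparts, suspect instability and dilute immediately before use. If fresh dilutions are also weaker than in the morning, check the thawed stock, then stagger seeding so that cells are the same age at dosing.

Include a reference curve on every plate, aiming for EC50 values within about twofold across the day. Carrier may make the peptides look more potent than even your earliest plates did, because adsorption starts within minutes. Repeat important measurements rather than applying a correction factor, since each peptide is lost at a different rate.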